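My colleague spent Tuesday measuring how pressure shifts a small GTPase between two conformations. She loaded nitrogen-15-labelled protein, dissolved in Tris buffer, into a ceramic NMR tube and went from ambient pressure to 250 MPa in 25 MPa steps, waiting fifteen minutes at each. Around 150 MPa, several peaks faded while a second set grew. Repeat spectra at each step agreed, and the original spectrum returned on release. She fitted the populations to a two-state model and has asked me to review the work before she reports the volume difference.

The protein is in solution, so there is no lattice whose order could be lost. That settles whether her brisk schedule was suitable.

In a crystal, driving through a conformational transition can abolish diffraction, apparently because neighbouring molecules end up in different states. An overnight pause well below the transition is then worth trying before going higher. In her tube, molecules switch independently, and the mixture of states is exactly what she set out to measure. The fading peaks have growing partners, the repeat spectra indicate equilibrium, and recovery on release argues against lasting damage. Her fifteen-minute waits were sufficient.

She should proceed with the ordinary analysis. At each pressure, take K as the new state's peak volume divided by the original state's, allowing for any difference in relaxation. Fit ln K = ln K₀ − ΔV(p − p₀)/RT, so that ΔV is the slope multiplied by −RT. With pressure in MPa and R = 8.314 J/(mol K), the answer is in mL/mol. She can report it with its uncertainty after checking that well-resolved residues agree.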